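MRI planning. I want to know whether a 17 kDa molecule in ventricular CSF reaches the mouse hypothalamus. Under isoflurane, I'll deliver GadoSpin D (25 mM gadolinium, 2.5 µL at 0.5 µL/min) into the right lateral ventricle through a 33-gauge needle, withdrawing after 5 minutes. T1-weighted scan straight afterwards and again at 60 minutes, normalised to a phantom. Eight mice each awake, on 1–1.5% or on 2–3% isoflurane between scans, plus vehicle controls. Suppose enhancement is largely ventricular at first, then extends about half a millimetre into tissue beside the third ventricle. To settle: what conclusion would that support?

This would support the conclusion that a 17 kDa tracer in ventricular CSF enters the periventricular hypothalamus, reaching about half a millimetre within an hour.

Could the injection have forced it in? The rate of 0.5 µL/min exceeds mouse CSF production, roughly 0.1–0.35 µL/min, but it lasts only five minutes and adds 2.5 µL to a total CSF volume of roughly 35–40 µL with open outflow. Any pressure rise should subside within minutes. Forced entry would be most evident on the first scan, whereas here the signal starts in the ventricles and spreads afterwards. Nor is force needed, since most of the ependymal lining lacks tight junctions and lets molecules this size through. With a rough tissue diffusion coefficient of 3 × 10⁻⁷ cm²/s, an hour gives a spread of about 0.5 mm, matching the observation.

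The injection rate can stay as planned. I will report entry into hypothalamic tissue bordering the third ventricle, and compare depth and phantom-normalised enhancement across the three groups to assess the effect of anaesthesia.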